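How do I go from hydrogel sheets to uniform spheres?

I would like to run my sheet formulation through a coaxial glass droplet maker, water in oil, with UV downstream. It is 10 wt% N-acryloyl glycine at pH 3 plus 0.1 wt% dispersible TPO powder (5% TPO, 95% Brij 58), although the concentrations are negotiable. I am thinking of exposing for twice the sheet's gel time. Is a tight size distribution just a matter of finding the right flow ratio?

The powder needs attention first. Go to 0.001 wt% powder and 25 wt% monomer. If you raise the monomer but keep 0.1 wt% powder, expect a size CV beyond 50%, with the powder's surfactant being the likeliest culprit. At the lower loading you get about 5%, using 60 µL/h aqueous and 2400–3600 µL/h oil. Pushing the oil to 4800 µL/h worsens that to about 15%.

The stronger monomer solution is for curing. At 10 wt%, even 0.01 wt% powder leaves debris and cloudiness after 15–20 minutes, which looks like incomplete gelation, although appearance is the only evidence. Slowing the oil to get half an hour reduces the debris but yields irregular, partly fused particles.

Drop the exposure rule too, since even ten times the sheet's gel time can leave 10 wt% droplets undercured. The new mixture passes 90% conversion in around 20 minutes. Start there, inspect the spheres, and answer any debris with more UV time before you reach for more powder.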